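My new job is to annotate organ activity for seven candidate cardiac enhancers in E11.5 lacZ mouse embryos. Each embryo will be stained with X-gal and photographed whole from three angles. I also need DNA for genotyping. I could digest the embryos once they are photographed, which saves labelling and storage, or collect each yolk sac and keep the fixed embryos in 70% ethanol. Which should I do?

Digesting them would make exterior pictures my only evidence about interior organs. That works where blue stands out against pale tissue. Where the tissue is already dark, or butts against something else that stains, a picture can omit a signal or misplace it, with no hint that anything is wrong.

I expect blue hearts, and immediately underneath each will be a blood-filled liver. Whole-mount scoring can miss liver activity at this stage, probably for just those reasons, and I can't count on extra angles to fix it. I could label an enhancer heart-only and then destroy the specimen that would have corrected me.

So I'll genotype from yolk sacs and keep the embryos for sectioning, including those that look obvious. Seven enhancers are few enough to cover them all, heart positives first. The histology request must say no xylene, since it can dissolve the stain. The embryos will go through 80%, 95% and three changes of absolute ethanol, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, spending 20 minutes in each. I'll ask for 5 µm sections through both organs, and check against my photographs that the heart stain survived. Only then will I record a blank liver as negative.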